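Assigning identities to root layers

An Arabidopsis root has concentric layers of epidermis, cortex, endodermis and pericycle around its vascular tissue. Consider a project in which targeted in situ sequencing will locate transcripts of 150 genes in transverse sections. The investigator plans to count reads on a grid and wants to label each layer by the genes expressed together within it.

Compare grid widths before annotating by independent component analysis. In mouse brain imaged for a few hundred genes, cell-sized bins can yield many one-gene components. Roots may behave differently, and wide bins would mix their thin layers.

Run the same decomposition and clustering on one section at 10, 20 and 40 µm. Count components with only one gene at an absolute loading z-score of 3 or more, but let the biology decide. Adopt the finest grid on which the expected layers retain several coherent markers and form interpretable clusters.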